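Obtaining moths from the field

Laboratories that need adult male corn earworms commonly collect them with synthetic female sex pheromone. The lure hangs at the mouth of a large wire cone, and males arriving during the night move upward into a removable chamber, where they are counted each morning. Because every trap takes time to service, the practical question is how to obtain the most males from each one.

Scent alone does not determine catch. Males apparently also locate traps by their brightness against vegetation, which puts bare wire at a disadvantage. Cover both cone and chamber with white cheesecloth, leaving the openings clear. Yellow is a good alternative. The improvement is unpredictable, ranging from somewhat under half again to severalfold, and should therefore be measured on site. Place covered and bare traps with identical lures in replicated blocks, rotate them nightly through all positions, and compare both their counts and their fractions of each block's nightly total.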